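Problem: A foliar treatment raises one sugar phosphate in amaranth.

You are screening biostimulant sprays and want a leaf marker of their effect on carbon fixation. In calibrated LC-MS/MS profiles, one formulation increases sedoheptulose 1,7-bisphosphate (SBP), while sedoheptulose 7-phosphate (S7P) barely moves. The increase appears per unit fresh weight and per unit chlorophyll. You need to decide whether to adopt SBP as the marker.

Explanation: A larger peak need not mean more SBP in the Calvin cycle. Cassava and maize leaves contain plenty of apparent SBP that newly fixed carbon fails to reach. Whether it is a dormant pool or a different substance giving the same signal is unresolved. Neither standards nor normalisation will remove it, so test amaranth directly.

Action:

1. Expose sprayed and unsprayed leaves to humidified air with ambient-level ¹³CO₂, at their usual light and temperature. Keep unlabelled controls.
2. Freeze-clamp in the light at times spanning ten seconds to an hour. Measure every isotopologue of SBP, S7P and other intermediates, allowing for natural ¹³C.
3. Accept the totals if SBP labels as fully as the others. If nothing labels well, check the gas supply and photosynthesis.
4. If SBP alone plateaus low, multiply its amount by one minus its wholly unlabelled fraction, separately for each treatment. This approximates the active pool, provided that pool turns over fully and the remainder takes up no label. Record both amounts.

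Pursue the marker only if the active amount responds. Where labelling is unavailable, judge the sprays on assimilation and on profiles that omit SBP.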